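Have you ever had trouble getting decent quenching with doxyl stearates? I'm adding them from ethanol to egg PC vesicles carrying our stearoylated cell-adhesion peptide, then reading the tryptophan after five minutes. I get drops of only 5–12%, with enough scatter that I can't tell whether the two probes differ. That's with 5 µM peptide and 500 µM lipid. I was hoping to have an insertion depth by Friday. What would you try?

Weak, scattered quenching usually means too little doxyl in the bilayer, or uneven incorporation. I'd dry each probe down with the egg PC at 10 and 20 mol% (50 and 100 µM in your samples), alongside a probe-free batch. Add peptide from one stock, wait 30 minutes or until the signal is steady, and read triplicates. Excite at 295 nm, subtract matched vesicle blanks and integrate the emission peak. If you must add from ethanol, stir, keep it below 1% and include a solvent control.

The other strong possibility is that the Trp isn't inserted. Adhesion peptides are often hydrophilic, so the stearoyl chain can anchor while the Trp stays in water. Check this today by comparing your sample with unacylated peptide or N-acetyltryptophanamide. Emission near 350 nm and strong quenching by 0.1 to 0.2 M acrylamide point to exposure. Unbound peptide also looks exposed, so confirm binding by flotation or a di-8-ANEPPS titration. Less likely, the peptide is staying in its own micelles, which drying it down with the lipid should fix.

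By Friday, you can realistically classify the Trp as exposed, interfacial or buried, but don't calculate a depth from two drops that overlap within error. Quenching by 16-doxyl with none by 5-doxyl gives no depth either, since a surface Trp can do that, probably because the 16-doxyl group loops up to the interface. If acrylamide and the spectrum show it is buried, doxyl PCs or brominated PCs will give a more defensible number. If it is exposed, that is your result.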